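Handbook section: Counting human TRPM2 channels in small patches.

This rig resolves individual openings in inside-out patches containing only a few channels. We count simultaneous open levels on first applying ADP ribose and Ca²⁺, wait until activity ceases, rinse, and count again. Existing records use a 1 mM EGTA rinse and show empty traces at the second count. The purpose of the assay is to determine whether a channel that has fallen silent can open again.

1. Rinse with 10 mM CDTA at pH 7.1 to reach low picomolar Ca²⁺. EGTA leaves about 1 nM, which apparently keeps inactivated channels Ca²⁺-bound and makes silence look permanent.
2. Omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes inactivation.
3. Try rinses from ten seconds to several minutes. Recount using a few 1–2 s pulses, because recovered channels inactivate quickly.
4. Pool patches, since recovery is only partial.
5. Compare equally long EGTA and CDTA rinses on one patch, because the evidence is qualitative. Reopening only after CDTA supports Ca²⁺ trapping.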